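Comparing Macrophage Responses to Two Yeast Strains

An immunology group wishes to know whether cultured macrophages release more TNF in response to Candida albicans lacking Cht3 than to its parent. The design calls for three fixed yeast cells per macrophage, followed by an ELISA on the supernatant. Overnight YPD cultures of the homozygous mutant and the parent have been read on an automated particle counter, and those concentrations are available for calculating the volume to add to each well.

The customary practice is to dilute each overnight culture to the same counter reading, but here that delivers unequal doses. In YPD broth, at either 30°C or 37°C, cht3Δ/Δ grows as chains and clusters, each of which is counted once. If a particle averages four cells, an intended dose of three yeasts per macrophage is really twelve. Extra TNF could then reflect extra fungal material. Correcting the arithmetic would still leave the macrophages facing targets of different sizes.

The cells are joined at their septa, so neither longer incubation nor sonication is a dependable remedy. Instead, grow them under conditions in which they separate. Nutrient-poor Winge agar at 30°C serves this purpose.

Prepare plates containing 0.3% yeast extract, 0.2% glucose and 2% agar (w/v). Streak mutant and parent in parallel and incubate at 30°C for 24 hours. Transfer each to a new Winge plate for another 14 hours at that temperature. Scrape the growth directly into PBS, wash it, and resuspend it in PBS. A final passage through broth would allow chains to form again, and liquid Winge is unsuitable because it can promote filamentation.

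Before counting, score a few hundred particles of each strain microscopically, with a broth culture of the mutant as a positive control for clustering. Divide cell bodies by particles. The plate-grown strains should give similar values and consist mainly of single cells and budding pairs. Support for this behavior is narrow and descriptive, so make the check part of the routine. Then fix and wash both identically, confirm that they remain dispersed, count them, and set the dose.

The resulting TNF comparison applies to yeast grown on these plates. Medium and growth phase can alter the wall, including how much chitin is exposed, and both belong in the report.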